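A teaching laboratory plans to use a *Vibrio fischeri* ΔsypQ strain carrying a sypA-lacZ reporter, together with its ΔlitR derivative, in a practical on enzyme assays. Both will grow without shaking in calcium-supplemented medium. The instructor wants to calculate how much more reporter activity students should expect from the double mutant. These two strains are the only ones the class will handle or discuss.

Each reading is activity divided by cell amount, A = activity/OD600. Dividing two readings gives R = A(ΔlitR ΔsypQ)/A(ΔsypQ), which describes cells lacking the polysaccharide.

Trouble arises when R is carried over to intact cells. Under these conditions, losing LitR roughly doubles the reading without sypQ but barely raises it with sypQ present.

The instructor makes no such transfer, since the ΔsypQ strains are themselves the subject. No intact pair is needed. Grow the two strains together, assay biological replicates as usual, and use R as the expected result for the class.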